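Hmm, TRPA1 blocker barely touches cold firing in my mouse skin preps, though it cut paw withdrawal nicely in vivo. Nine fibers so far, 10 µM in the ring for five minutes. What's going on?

Most likely both results are right. TRPA1 contributes little to acute cold firing in healthy mouse skin and matters more after inflammation or injury. Withdrawal can also fall through effects on central terminals or on fibers you haven't sampled. However, your exposure is light, so first establish that you have a block.

- The drug may not be reaching its target. If it is HC-030031, 10 µM is near its IC50 in cells. Try 50 to 100 µM on the corium side for 15 to 20 minutes, with matched vehicle, and include it in the cold solution so the stimulus doesn't wash it out.
- Your fibers may rely on TRPM8, especially if they fire with mild cooling and respond to menthol. Analyze high-threshold cold nociceptors separately, since nine mixed fibers could hide a sensitive subset.
- The conditions may differ. If the behavior came from injured or inflamed mice, record from that model at the same time point.

The quickest check is 100 µM mustard oil after blocker or vehicle, in separate fields because it desensitizes. If that response survives, fix delivery or try A-967079. If it is blocked while cold firing persists, believe the negative for those fibers, and compare intraplantar with intrathecal dosing to locate the behavioral effect, with a rotarod check if the original dose was systemic.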